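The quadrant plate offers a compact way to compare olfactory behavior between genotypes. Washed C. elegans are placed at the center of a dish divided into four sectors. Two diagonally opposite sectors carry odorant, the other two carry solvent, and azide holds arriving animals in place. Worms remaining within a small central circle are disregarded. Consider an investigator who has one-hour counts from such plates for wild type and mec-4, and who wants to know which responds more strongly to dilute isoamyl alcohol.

An experienced worker would notice that a touch-insensitive strain has gone directly from a wash into a volatile gradient. Washing causes mec-4 animals to aggregate for about 15 minutes. The central circle appears to deal with this, but it removes only those that never leave. The rest enter the count after navigating an odor field that has had longer to evaporate and spread. The expected result is an underestimate of mutant chemotaxis, which neither four sectors nor a longer incubation will prevent.

The remedy is to create the gradient only after dispersal. Place each rinsed population on an unseeded plate free of odorant and azide, and take up the excess fluid. Leave it for 15 minutes and verify that no aggregates remain. Where the slowest genotype needs more time, all genotypes receive it.

Next, put 1 µL of diluted odorant in each test sector and 1 µL of solvent in each control sector, equally far from the center. Follow 5 minutes later with 1 µL of 1 M sodium azide per spot. Azide laid down at plating could immobilize animals before they had any choice to make. Keep all dishes for an equal time, in excess of 2 hours, at 18–22°C, because the behavior is sensitive to warmer conditions.

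Count paralyzed animals in identical areas centered on the spots. With O as the sum at the odorant spots and C as the sum at the controls, the index is (O − C) / (O + C). Counting entire sectors would admit stragglers and push a slow genotype toward zero. Note what share of the population was caught, since sparse catches are unreliable. Examine several dilutions, and confirm that solvent alone produces an index near zero.

Stubborn aggregation can be bypassed by picking about 20 unwashed animals to an empty dish to shed food, and then to a 6 cm assay plate, although such small samples are very noisy.

This schedule derives from practice with one allele on two-spot plates. The bias has not been quantified, nor the azide delay optimized, so observe each strain after washing and pilot the schedule in the quadrant layout.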